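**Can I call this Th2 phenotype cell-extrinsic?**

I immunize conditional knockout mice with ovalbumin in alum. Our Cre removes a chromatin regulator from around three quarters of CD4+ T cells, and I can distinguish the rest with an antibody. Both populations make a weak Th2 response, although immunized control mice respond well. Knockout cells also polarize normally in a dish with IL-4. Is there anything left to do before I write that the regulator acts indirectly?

**Best answer**

Yes, because neither observation excludes an intrinsic role. Added IL-4 can bypass a requirement that exists in the animal. In your mice, the undeleted quarter may fail simply because the deleted majority supplies too little IL-4. That mechanism is plausible but not directly established, so genotype sorted antibody-positive cells too.

The deciding test puts mutant cells beside wild-type cells that are demonstrably responding. Transplant a 1:1 mixture of CD45.2 knockout and CD45.1/CD45.2 control marrow into irradiated CD45.1 recipients. Your expected share of gene-sufficient cells rises from 25% to 1 − (0.5 × 0.75), or 62.5%. Give other recipients control marrow alone, and immunize everyone after eight weeks or more.

Score GATA3+ IL-4+ cells among each donor's live CD4+ singlets, leaving out host cells and the knockout donor's undeleted cells. Run a paired test across mice.

If knockout cells lag while their control neighbors respond strongly, the defect is intrinsic. If both recover, your indirect explanation is probably right. If both fall well short of the control-only recipients, repeat with a smaller knockout share.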